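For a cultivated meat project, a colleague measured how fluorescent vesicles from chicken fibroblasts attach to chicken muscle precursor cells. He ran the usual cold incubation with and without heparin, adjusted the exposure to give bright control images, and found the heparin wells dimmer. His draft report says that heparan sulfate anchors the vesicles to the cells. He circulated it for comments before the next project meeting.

The experiment shows that heparin interferes with attachment, but the claim about heparan sulfate (HS) needs its own test. Being more sulfated, heparin captures partners that HS may not, and it may also aggregate vesicles. HS can even obstruct vesicles that heparin blocks. With fibroblasts as both source and recipient, its removal from either side can double binding or a little more. Support for this is limited, and other systems give mixed answers, so he should find the direction in his muscle cultures.

The essential revision is to abandon the exposure chosen on controls. He should set it using an enzyme-treated pilot and verify a proportional response from a tenth of control to fivefold above it. Otherwise, a large gain could be clipped and dismissed as no effect.

He then needs two separate digestions. The muscle cells should get heparinases I and III, initially at 1.2 and 0.6 milliunits/mL, for an hour at 37°C, with parallel mock and chondroitinase ABC treatments. He should adjust the dose until HS staining is lost and confirm that an established HS-dependent ligand binds poorly. The labeled vesicles should get half-strength enzymes overnight at room temperature. After size exclusion of both treated and mock vesicles, he should demonstrate HS loss by ELISA, confirm unaltered size and brightness, and match particle numbers.

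Next comes an hour of binding at 4°C with roughly 5 × 10^10 vesicles/mL, followed by washing, fixation, and imaging. With a common threshold within each experiment, he should divide integrated signal by nucleus count. Fold change is exp(mean(ln(treated/mock))) across independent paired repeats, assessed by t-testing the log ratios against zero.

His sentence can stay if digestion reduces binding. An increase would support a barrier and call for screening immobilized matrix proteins, then removing candidates from the cells. Any claim about cargo delivery needs a separate uptake assay.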